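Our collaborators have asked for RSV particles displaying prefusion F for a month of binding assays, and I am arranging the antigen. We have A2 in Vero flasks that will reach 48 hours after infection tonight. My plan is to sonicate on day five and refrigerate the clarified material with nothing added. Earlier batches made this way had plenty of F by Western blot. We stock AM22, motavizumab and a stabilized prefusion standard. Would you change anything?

People commonly skip fixation to keep F native, but it refolds unaided. Sonication can leave little prefusion F, and three days of refrigeration almost none, which a blot cannot show. Collect at around 60 hours by cold scraping and clarification alone. Straight away, treat aliquots with 0.016–0.18% formaldehyde for 12–24 hours at room temperature, keeping one untreated. That window is provisional, so measure each by ELISA against your standard and divide the AM22-derived concentration by the motavizumab-derived one. Choose the middle dose among those retaining both this ratio and total F. Dialyze into 550 mM sodium chloride, freeze at −80 °C, and confirm inactivation independently.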